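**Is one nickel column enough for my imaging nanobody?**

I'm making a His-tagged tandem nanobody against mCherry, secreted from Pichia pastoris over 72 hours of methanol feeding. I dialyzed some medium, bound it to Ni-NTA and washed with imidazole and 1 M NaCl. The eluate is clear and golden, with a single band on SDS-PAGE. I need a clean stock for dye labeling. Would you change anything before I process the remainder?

**Best answer**

I would add a wash with lauryldimethylamine N-oxide (LDAO). That golden color is probably Pichia pigment, which gels miss. It binds the protein itself and survives salt and imidazole. Don't substitute Triton X-100, which leaves it in place.

Make everything for steps 2–5 in 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Load PBS-dialyzed medium onto Ni-NTA.
2. Apply 20 column volumes (CV) of 20 mM imidazole.
3. **Apply 20 CV of 1% LDAO.**
4. **Rinse with 30 CV of buffer alone.**
5. Elute with 300 mM imidazole.

Expect little protein loss, but the evidence is limited to related nanobodies, so first run small portions with and without LDAO. Scan both at equal protein concentration against elution buffer. The broad peak near 400 nm should vanish, leaving nothing detectable from 350 to 500 nm. Run the detergent wash on a gel and compare the eluates' antigen binding. If binding drops, try 0.1–0.5% LDAO and rescan, because those concentrations are unproven.

Whether the pigment affects labeling is unknown. Measure residual LDAO if your imaging is sensitive to detergent.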